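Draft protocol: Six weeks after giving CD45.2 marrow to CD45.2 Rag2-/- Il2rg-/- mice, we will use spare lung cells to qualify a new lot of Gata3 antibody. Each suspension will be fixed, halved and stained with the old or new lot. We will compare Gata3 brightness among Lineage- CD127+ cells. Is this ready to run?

Comments: Graft and recipient are indistinguishable here, which misleads whenever leftover recipient cells are scored as graft output. These hosts can retain Gata3-high lung ILC-like cells lacking ST2 and CD25. Findings vary between labs, so a claim of donor origin would need both markers, checked against your own untransplanted mice.

You make no such claim. Both halves of a suspension contain the same mixture, so host cells cannot create a difference between lots. Run it as drafted.

1. Mix each fixed suspension and divide it equally.
2. Stain both halves at the same antibody concentration.
3. Acquire with identical settings and compare brightness within each pair.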